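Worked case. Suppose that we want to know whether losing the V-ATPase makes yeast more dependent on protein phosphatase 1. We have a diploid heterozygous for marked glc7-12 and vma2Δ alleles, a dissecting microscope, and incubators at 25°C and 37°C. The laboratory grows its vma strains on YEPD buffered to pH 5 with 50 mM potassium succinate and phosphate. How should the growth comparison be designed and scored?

The design must join a mutation that has a preferred medium to one that has a restrictive temperature. These settings cannot be assumed to act independently. A conditional allele earns its description under particular culture conditions, and accommodating its partner may change how it behaves.

Here vma2Δ dictates the plates, and glc7-12 has to share them. If we assumed that glc7-12 would be dead at 37°C, we might omit that temperature as uninformative, or take its colonies for contaminants. Either mistake would cost us the result.

In fact, the pH 5 medium suppresses glc7-12, and the functionally different allele rsp5-1 too. Both single mutants grow on it at 37°C. Whether acidity, potassium or osmotic strength is responsible is unknown.

Begin by spotting glc7-12 and wild type on buffered and unbuffered YEPD at both temperatures. At 37°C the mutant should grow only on the buffered plate. Growth on both calls for a check of the strain and incubator.

Next, isolate independent spores at 25°C, and confirm the vma strains by their poor growth at pH 7.5. Spot all four genotypes together on pH 5 plates at each temperature. Express fitness relative to wild type, and multiply the two single-mutant values to obtain the expectation for no interaction. Expect the double to resemble vma2Δ at 25°C, and to grow very poorly at 37°C, where the growing glc7-12 single makes that extra defect visible.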